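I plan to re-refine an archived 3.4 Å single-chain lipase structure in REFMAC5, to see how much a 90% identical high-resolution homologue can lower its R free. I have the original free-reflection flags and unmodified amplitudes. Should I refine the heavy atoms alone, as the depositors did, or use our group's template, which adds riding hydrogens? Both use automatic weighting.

The obvious worry is a contaminated test set, but your original flags dispose of that.

Look instead at the extra that seems to come free. Information that adds no parameters still changes what a program minimises, so it can move the answer in either direction. Here the extra is the hydrogens, and the direction is known only from experience. In REFMAC5 at worse than 3 Å they usually raise R free by about half a percentage point, for reasons nobody has established, though versions may differ. With only two or three points of improvement in prospect, you would probably undervalue your homologue.

Take the first route, with MAKE HYDROGEN NO, and keep the automatic weighting. Run 40 cycles with ProSMART homologue restraints and no jelly-body restraints. Then refine that output for 20 cycles with the homologue restraints removed and jelly-body restraints at sigma 0.01, so that the model can relax into the data.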